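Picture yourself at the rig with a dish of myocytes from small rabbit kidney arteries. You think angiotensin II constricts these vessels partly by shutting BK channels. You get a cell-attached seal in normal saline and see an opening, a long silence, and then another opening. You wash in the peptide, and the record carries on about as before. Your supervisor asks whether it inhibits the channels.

Tell her you don't know yet. Angiotensin releases calcium, and calcium opens these channels, so you may be pressing the accelerator and the brake together. Besides, how would you see a nearly silent channel get quieter?

Most of you will suggest getting rid of calcium. But then you have even fewer openings, and the brake involves phospholipase A2, whose cytosolic form needs calcium. We have reason to expect, though no direct proof, that you could lose the very response you want.

So press the accelerator first and keep it down. Leave 1.8 millimolar calcium in the bath, add one micromolar ionomycin, and let activity settle at its higher level. Now add 100 nanomolar angiotensin, still in ionomycin. Take the average number of open channels, divide it by the average in ionomycin alone, and subtract that ratio from one. That is your fractional inhibition.

This hasn't been widely tested, so image your cells to make sure angiotensin lifts calcium no higher, and give some patches vehicle to see whether they fade anyway. And remember that you imposed the calcium. How much inhibition occurs in a living artery remains a separate question.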